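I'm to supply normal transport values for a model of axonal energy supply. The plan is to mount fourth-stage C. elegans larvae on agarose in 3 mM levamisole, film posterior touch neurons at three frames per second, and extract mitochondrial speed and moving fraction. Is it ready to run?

Every animal gets something active just so I can observe it, yet the numbers will be labelled normal. A measuring aid can shift a living process, and if nobody goes without it, nothing looks odd. Pipettes used to find connections in brain slices possibly silence some by leaking their contents, though the recordings look clean.

My aid is the paralytic, and its effects here are known. This dose roughly doubles the moving fraction, even in worms already held by a membrane, while anterograde speed is about a quarter lower. The model would get too many travellers, heading outward too slowly.

So it isn't ready. I'll take the values from about 15 larvae held drug-free under a microfluidic membrane, report fraction and speed separately, and keep levamisole movies out of the averages.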